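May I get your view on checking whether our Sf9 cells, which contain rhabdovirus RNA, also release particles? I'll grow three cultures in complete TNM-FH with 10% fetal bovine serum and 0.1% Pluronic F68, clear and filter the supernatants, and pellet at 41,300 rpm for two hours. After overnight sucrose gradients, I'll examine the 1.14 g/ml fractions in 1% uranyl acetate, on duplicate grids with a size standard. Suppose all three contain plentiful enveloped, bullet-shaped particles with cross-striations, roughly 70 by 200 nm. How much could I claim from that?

The first consideration is whether the medium could supply the particles. Serum contains vesicles and lipoproteins, some of which pellet and band near 1.14 g/ml, and drying in uranyl acetate can distort them. To mislead here, however, they would have to form plentiful, uniformly sized bullets with regular cross-striations. Vesicles generally appear round, cupped or irregular and lack an ordered nucleocapsid, so this explanation is very unlikely. Processing unused complete medium would be a simple confirmation, but the reading does not hinge on it.

Another virus is the other possibility. Baculovirus has a narrower, longer, rod-shaped nucleocapsid, and the retrovirus-like particles of Sf9 cells are roughly spherical. Neither fits well, whereas the shape, striations and 70 by 200 nm dimensions are characteristic of a rhabdovirus.

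The supportable claim is that these Sf9 cultures release enveloped particles with rhabdovirus morphology, very probably belonging to the virus whose RNA they contain. Microscopy alone does not establish sequence identity or infectivity. Showing that nuclease-protected viral RNA peaks in the same fractions, or labelling the particles with a specific antibody, would secure the identity. Calling them infectious would require evidence of replication in susceptible, virus-free cells.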